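Matching ancient DNA to reference genomes is meant to reveal how microbes have evolved. In dental plaque, however, DNA from an unlisted sister species gets assigned to the gum bacterium Tannerella forsythia. The sister lacks some virulence genes and features more in older material, so the bacterium appears to have gained them recently.

The trouble can arise wherever one label covers two things whose proportions vary between samples.

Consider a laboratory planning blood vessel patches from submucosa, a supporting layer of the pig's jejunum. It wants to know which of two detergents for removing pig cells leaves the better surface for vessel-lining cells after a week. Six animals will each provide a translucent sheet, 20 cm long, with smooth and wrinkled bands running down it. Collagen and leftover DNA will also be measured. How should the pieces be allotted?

Here too, a single name covers two materials, and an unequal share of them would look like an effect of treatment. The bands correspond to the sister species, and the detergent groups to the old and recent samples. Cutting down the middle could sort the bands almost perfectly into separate baths. As it happens, cell viability runs about 40 percentage points higher on the smooth band, so the poorer detergent could win just by landing there.

Strips from opposite sides therefore cannot be taken as a matched pair. Careful sequence analysis separates the bacteria, but routine DNA, collagen and histology checks won't separate these processed tissues. Classify them by eye, take photographs and cut along the boundary. Then distribute each band from each pig randomly between the detergents, and compare smooth with smooth and wrinkled with wrinkled on day 7.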